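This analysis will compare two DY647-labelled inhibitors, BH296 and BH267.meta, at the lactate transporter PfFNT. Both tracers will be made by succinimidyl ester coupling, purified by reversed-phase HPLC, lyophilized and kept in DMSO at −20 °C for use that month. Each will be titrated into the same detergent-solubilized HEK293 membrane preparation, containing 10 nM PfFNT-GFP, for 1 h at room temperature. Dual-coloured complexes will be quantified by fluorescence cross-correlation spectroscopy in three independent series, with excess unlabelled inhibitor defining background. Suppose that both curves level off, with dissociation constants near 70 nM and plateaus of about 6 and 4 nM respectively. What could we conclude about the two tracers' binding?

In a cross-correlation titration, the half-saturating concentration reflects affinity, while the plateau counts complexes carrying both colours. Tracer that had lost its ability to bind would raise the apparent dissociation constant but still reach the same plateau.

Could degradation nevertheless explain the lower BH267.meta plateau? About a third of that tracer would have to lose its fluorescence and still occupy the site, while BH296 was spared. Both carry the same dye on a stable amide bond, are freed of unlabelled inhibitor by HPLC and spend only weeks frozen under identical conditions, so such selective loss is unlikely.

We will therefore conclude that both tracers bind PfFNT specifically and with similar affinity, near 70 nM. Provided the gap exceeds the scatter among the three series, we will also report that BH267.meta forms about two-thirds as much detectable complex at saturation, roughly 40% of the nominal PfFNT-GFP concentration against 60% for BH296. This is a difference in maximal binding, whose mechanism the curves do not identify, and it does not imply weaker affinity.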